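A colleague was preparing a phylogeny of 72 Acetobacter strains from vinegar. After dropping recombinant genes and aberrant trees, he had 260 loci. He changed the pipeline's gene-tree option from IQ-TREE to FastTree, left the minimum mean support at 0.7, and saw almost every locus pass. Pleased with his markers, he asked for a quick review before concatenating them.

That pass rate does not yet show that the markers are informative. FastTree reports much higher supports than IQ-TREE's SH-aLRT, so the inherited cutoff may have barely filtered a set it would otherwise roughly halve. He should rerun each locus with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, average the internal supports including zeros, divide by 100, and reapply 0.7. The gap may vary between datasets, and this rerun will reveal his. Keeping FastTree would require a new cutoff, matched to IQ-TREE's decisions and checked on separate loci.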